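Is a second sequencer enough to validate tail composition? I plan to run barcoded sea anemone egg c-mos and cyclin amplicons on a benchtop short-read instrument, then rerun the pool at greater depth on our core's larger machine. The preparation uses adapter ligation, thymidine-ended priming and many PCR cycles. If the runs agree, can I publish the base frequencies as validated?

No, because both runs share one library's biases. These amplicons show U roughly level with A at the first tail position, far above other methods, and the workflow is the likely source of the excess.

Get ribodepleted egg RNA-seq and collect a few dozen reads per transcript crossing the genome-checked UTR–tail junction. At each position, divide U calls by tails reaching it, then compare with your amplicons. Similarly abundant U at the same position in those independent libraries would persuade me that it is real. Short of that, publish it only as an unresolved amplicon observation.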